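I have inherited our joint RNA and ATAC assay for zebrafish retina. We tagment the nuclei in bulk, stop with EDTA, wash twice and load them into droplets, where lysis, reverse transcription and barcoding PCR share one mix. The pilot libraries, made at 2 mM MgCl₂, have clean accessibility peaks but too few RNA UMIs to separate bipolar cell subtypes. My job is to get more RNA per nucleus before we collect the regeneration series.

Going to 4 mM MgCl₂ should help, but I have to consider what else that magnesium will reach. Some Tn5 probably survives the stop and washes. Reactivated, it can cut DNA exposed by lysis, while leftover adapters can prime unwanted products. I would gain transcripts and lower the ATAC fraction of reads in peaks (FRiP).

So I will use 4 mM with two additions to the master mix before encapsulation. One is a decoy duplex that our primers cannot amplify, at 1 µM in the droplet, to occupy Tn5. The other is an adapter-complementary oligonucleotide at 0.5 µM, blocked at its 3′ end to prevent extension. I will reverse-transcribe at 42°C for 90 minutes and fill the gaps before denaturing.

The mechanism is mostly inferred, and retina needs its own check. One preparation will supply five conditions: 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both. At matched depth, I want FRiP close to the first condition and UMIs matching the second, with barcoding unharmed.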